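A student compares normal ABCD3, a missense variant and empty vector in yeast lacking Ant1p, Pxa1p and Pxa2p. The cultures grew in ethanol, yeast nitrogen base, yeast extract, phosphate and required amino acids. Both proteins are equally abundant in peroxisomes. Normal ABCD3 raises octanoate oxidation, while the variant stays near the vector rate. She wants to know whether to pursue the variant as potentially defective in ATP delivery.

**When can a working ABCD3 look inactive in this assay?** This happens after growth with oleate, whose product oleoyl-CoA is thought to compete with ATP for the transporter. Tween 80 can also supply oleate.

**Could that explain her low rate?** It could not, because her cells grew on ethanol with neither additive.

**How should she proceed?** She should subtract the vector rate from both rates as usual and read the variant as impaired. Since octanoate activation also requires CoA, a peroxisomal ATP sensor should then confirm that ATP supply is affected.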